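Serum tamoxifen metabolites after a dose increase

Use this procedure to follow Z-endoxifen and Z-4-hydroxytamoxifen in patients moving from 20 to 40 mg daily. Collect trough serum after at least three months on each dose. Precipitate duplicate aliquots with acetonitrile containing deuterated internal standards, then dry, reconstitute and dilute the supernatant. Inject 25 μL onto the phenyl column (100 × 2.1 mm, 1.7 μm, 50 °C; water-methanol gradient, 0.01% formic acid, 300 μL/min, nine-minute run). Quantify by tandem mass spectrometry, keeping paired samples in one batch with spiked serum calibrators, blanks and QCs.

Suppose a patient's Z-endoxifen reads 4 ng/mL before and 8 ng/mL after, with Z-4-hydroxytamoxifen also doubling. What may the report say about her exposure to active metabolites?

If this report turned out wrong despite good blanks, calibrators and QCs, I would look for something present in the patient but absent from spiked serum. The obvious candidates are the less active 4′-hydroxy metabolites and E-isomers. They share masses and major fragments with the active compounds, so any that co-eluted would be counted with them, and deuterated standards would not correct it.

How much would that take? If a quarter of the 8 ng/mL were another isomer, her true level would be about 6 ng/mL, right at the commonly proposed endoxifen threshold. The doubling would probably survive, since the isomers also rise with dose. But that much interference needs substantially merged peaks. I estimate the column's dead time at roughly 0.7 minutes, so nine minutes allows about a dozen column volumes on efficient 1.7 μm packing. A phenyl phase with methanol is also well suited to separating aromatic isomers. I therefore think substantial co-elution is unlikely, and her own chromatograms should show the 4′ isomers as separate peaks.

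I also wonder whether she had reached steady state, which no QC can tell me. Tamoxifen's half-life is about a week and N-desmethyltamoxifen's about two, so three months covers roughly six of the slower half-lives. Any shortfall is a few percent at most. Both metabolites doubling in paired trough samples is just what I would expect from approximately proportional kinetics.

I would report that her steady-state trough exposure to both active metabolites approximately doubled on 40 mg daily, with Z-endoxifen rising from 4 to 8 ng/mL (about 11 to 21 nM). The report may add that she moved from below to above the proposed threshold of about 6 ng/mL, while noting that this threshold is provisional and that the concentrations alone do not establish clinical benefit.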